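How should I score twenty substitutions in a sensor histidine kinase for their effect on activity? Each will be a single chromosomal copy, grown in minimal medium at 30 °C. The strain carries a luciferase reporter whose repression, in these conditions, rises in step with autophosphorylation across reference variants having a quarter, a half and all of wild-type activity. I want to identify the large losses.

Best answer: Copy-number variation is the usual worry, but chromosomal copies dispose of it. The subtler issue is using a downstream response to stand for an enzyme. When the response levels off early, much activity can vanish unnoticed. A crippled kinase can then keep its reporter fully repressed, and only a direct autophosphorylation assay reveals the damage, however many blots or replicates you run.

That requires a plateau below wild-type activity, and your reference variants show that you have none. Halving the activity visibly weakens repression.

So use the reporter. Run your mutants beside wild type and empty vector, check receptor abundance in the defective ones as usual, and score those with normal repression as having no large loss.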